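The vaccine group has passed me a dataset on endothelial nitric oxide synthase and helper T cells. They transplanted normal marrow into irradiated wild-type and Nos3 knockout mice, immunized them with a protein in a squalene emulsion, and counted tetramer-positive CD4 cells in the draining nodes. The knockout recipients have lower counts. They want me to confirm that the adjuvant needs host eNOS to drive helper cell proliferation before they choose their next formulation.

Because eNOS regulates blood vessels, I wonder whether the missing cells ever reached the node. With iNOS, irradiated deficient hosts can fail to trap lymphocytes despite normal trapping in intact knockouts, enough to invert the apparent effect on expansion. That evidence is thin and concerns another gene, so for eNOS it is only a possibility to test.

I will request immunized and buffer-only animals for each chimera and for both unirradiated genotypes. Adjuvant alone would be the wrong baseline because it inflames nodes too. We will collect matching nodes before effectors depart.

For each group, I want the immunized geometric mean divided by the buffer geometric mean, first for all cells and then for bystander lymphocytes. I will estimate differences in swelling from the group-by-immunization interaction on log counts, with confidence intervals.

Similar swelling, with a matching CD4 deficit in intact knockouts, would support a role for radioresistant cells in expansion. A ratio near one in knockout recipients alone would leave proliferation undecided, and I would advise against choosing a formulation on that claim.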